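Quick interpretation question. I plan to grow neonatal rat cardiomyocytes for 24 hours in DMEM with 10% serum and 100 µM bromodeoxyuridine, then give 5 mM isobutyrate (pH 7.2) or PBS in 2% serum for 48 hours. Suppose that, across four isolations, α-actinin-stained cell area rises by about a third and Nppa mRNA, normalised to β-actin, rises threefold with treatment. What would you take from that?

Let's start with what we are measuring. α-Actinin outlines the footprint of myocytes specifically, while Nppa reports their fetal and stress gene programme. If isobutyrate did nothing, we would expect both to match PBS, since the groups share the same serum reduction and bromodeoxyuridine exposure.

Could injury give us both signals? Stress can raise Nppa, and losing small cells could lift the mean area. But injured myocytes usually retract, round up and lose their striations. To gain a third in mean area by selection alone, we would need to lose a large share of the cells, very selectively, and that would be conspicuous in the images we already have. The solution is neutralised and adds only roughly 10 mOsm to about 300, so acid or osmotic injury is also an unlikely explanation.

Could the denominator mislead us? β-Actin comes from fibroblasts as well as myocytes, and short-chain fatty acids can shift its expression. To explain the whole Nppa result, though, it would have to fall by two thirds. Bromodeoxyuridine and low serum restrain fibroblast growth in both groups, and a reference gene shift cannot enlarge stained myocytes. It could alter the exact fold change, but is unlikely to create it.

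Finally, a footprint can grow by spreading without added mass. Spreading alone would give us little reason to expect tripled Nppa, however, so the agreement between the two readouts favours growth.

We can take this as good evidence that 5 mM isobutyrate induces a hypertrophic response in cultured neonatal rat cardiomyocytes. It leaves open whether the route is metabolic, receptor-mediated or through histone modification, and whether physiological concentrations do the same.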